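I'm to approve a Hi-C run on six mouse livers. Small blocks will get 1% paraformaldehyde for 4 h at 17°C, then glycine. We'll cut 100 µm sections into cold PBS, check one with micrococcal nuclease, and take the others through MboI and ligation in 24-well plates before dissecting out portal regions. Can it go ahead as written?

Overfixation is the obvious fear, but four hours in 1% is far from the days in 4% that block digestion. What catches my eye is that a reagent must soak into a solid piece many cells deep. In such material the outside can react while the middle stays untouched. Whole flatworms stained for RNA have dim interiors that brighten with a clearing treatment, possibly because it opens up the fixed tissue.

My equivalent of those dim cells would be uncut nuclei, which contribute DNA but few contacts. I could spend six livers on poor libraries. The micrococcal nuclease check wouldn't stop me, because that enzyme works at thicknesses where MboI struggles, perhaps owing to its smaller size.

So I'll change the thickness to 8–10 µm, as MboI digestion of liver is poor above about 10. I needn't fear disintegration, since our fixation carries such sections through 1.2% SDS at 65°C for an hour. I'll collect about two nuclear profiles per cell equivalent to allow for sliced nuclei, and approve the run once a pilot MboI digest shows a shortened smear.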